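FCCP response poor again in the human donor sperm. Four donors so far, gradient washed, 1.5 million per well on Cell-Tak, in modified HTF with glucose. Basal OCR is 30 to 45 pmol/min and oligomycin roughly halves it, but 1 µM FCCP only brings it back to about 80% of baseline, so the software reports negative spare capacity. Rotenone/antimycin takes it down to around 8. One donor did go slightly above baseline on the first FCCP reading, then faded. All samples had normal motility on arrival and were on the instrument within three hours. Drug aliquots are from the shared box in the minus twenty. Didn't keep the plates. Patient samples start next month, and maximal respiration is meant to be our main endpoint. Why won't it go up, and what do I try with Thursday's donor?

My best bet is too much FCCP, compounded by giving oligomycin first. A brief rise that fades suggests overdosing, especially without albumin, and oligomycin can lower the maximum that sperm reach. Your inhibitor responses otherwise look sound.

For Thursday, I would do the following, with at least three wells per condition:

1. Make fresh FCCP, since the shared stock may have deteriorated. Compare old and new at one matched dose.

2. Titrate through the four ports to cumulative concentrations of 0.125, 0.25, 0.5 and 1 µM. If your HTF contains albumin, which binds FCCP, underdosing becomes likelier, so use 1, 2, 4 and 8 µM.

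3. Repeat the titration with oligomycin already present. If that peak is lower, measure maximal and ATP-linked respiration in separate wells.

4. Check that your HTF contains lactate and pyruvate. If it has only glucose, add 10 mM lactate and 1 mM pyruvate to fuel uncoupled respiration.

5. Photograph wells before and after, because sperm lost during mixing also produce a fading response.

For patients, use two or three doses around the optimum and take the highest reading by a predefined rule. If nothing exceeds baseline, try a BAM15 titration, which usually has a wider working range. Should that fail too, make basal and ATP-linked respiration your main endpoints.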